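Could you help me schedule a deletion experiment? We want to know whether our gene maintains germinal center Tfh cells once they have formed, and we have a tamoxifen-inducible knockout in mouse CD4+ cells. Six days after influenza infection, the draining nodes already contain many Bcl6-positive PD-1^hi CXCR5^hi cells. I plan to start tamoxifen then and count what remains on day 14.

Move the deletion later. On day 6, germinal centers (GCs) have generally not formed, and cells in your gate typically have just intermediate Bcl6. A deficit after deleting then could mean that GC-Tfh cells never developed, leaving maintenance untested.

1. Run an undeleted pilot on days 6, 10 and 14. Labs have obtained mixed results on this progression, so establish it in your colony.
2. Apply identical PD-1 and CXCR5 boundaries to antigen-specific CD44^hi CD4+ cells throughout. Record Bcl6 mean fluorescence in the high and intermediate gates and in naive cells, since positivity conceals the change.
3. Subtract the naive value from both gates, then divide high by intermediate. Look for a shift from about 1 to well above 1, and inspect the raw values too.
4. Verify GCs through B cell counts and GL7+ IgD-negative regions in sections.
5. Begin tamoxifen only once GCs and the higher Bcl6 level are both established, probably toward the end of the second week.

After confirming deletion, compare cell numbers and Bcl6 intensity with tamoxifen-treated controls harvested on the same day, because Bcl6 can decline naturally as GCs wane.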